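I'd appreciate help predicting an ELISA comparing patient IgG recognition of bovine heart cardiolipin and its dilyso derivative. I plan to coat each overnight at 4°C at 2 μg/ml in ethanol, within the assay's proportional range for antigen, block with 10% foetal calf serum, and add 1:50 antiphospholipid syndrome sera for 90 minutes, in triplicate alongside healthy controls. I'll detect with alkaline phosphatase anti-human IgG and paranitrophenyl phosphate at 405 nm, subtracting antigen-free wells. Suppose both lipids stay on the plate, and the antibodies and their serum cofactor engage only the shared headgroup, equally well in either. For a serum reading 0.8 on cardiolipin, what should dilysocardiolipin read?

Equal recognition of the headgroup suggests equal readings, but only if the wells contain equal numbers of headgroups. These lipids are being coated at equal mass, and dilysocardiolipin lacks two of the four acyl chains.

Bovine heart cardiolipin is mostly the tetralinoleoyl species, with a molecular mass of roughly 1,450. Removing two linoleoyl chains subtracts about 525, leaving roughly 925. At 2 μg/ml, the coating solutions are therefore about 1.4 μM and 2.2 μM, respectively. Each molecule has one headgroup, so the dilyso wells receive about 1.55 to 1.6 times as many epitopes. Saturation could hide that difference, but the assay is stated to be in its proportional range, and subtracting antigen-free wells does nothing to remove it.

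A serum giving a blank-corrected 0.8 on cardiolipin should therefore read roughly 1.25 on dilysocardiolipin, without any antibody preference for the derivative. To compare recognition directly, coat equal molar amounts, using about 1.3 μg/ml dilysocardiolipin against 2 μg/ml cardiolipin. Both should then read about 0.8.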